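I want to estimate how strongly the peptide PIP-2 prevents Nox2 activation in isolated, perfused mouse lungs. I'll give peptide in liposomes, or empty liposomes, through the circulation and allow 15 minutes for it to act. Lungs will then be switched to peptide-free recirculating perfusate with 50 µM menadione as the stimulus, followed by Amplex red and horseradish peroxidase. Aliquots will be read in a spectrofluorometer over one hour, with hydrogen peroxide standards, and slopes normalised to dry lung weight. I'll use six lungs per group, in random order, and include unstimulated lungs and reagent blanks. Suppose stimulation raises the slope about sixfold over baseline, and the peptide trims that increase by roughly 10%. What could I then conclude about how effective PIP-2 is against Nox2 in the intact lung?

Let's follow the signal from its source. We want Nox2 to assemble and make superoxide, which becomes hydrogen peroxide, reaches the perfusate and oxidises Amplex red through the peroxidase. That last step cannot tell where the peroxide came from, so our specificity depends on the stimulus.

Menadione is a redox-cycling quinone. Cellular flavoenzymes, including mitochondrial and microsomal reductases, reduce it, and the products pass electrons to oxygen, regenerating menadione. At 50 µM it can keep producing superoxide and peroxide without Nox2. PIP-2 acts upstream of Nox2 assembly, inhibiting the phospholipase A2 activity of peroxiredoxin 6 that supports Rac activation, so it should leave this cycling largely untouched.

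Now we can size the problem. If baseline is 1 and the stimulated slope is 6, the peptide removes 0.5 of the 5 added units. That could be complete inhibition of a Nox2 contribution of 10%, or weak inhibition of a much larger one. To call the peptide weak, we would need Nox2 to supply most of the increase, which is unlikely with menadione. Our blanks, standards and unstimulated lungs cannot separate these sources.

Further along, tissue catalase and peroxidases consume some peroxide, but should remove a broadly similar share in both groups. Peptide could also be lost after the perfusate change, although material already delivered into cells need not wash out quickly. Both are secondary to the source problem.

We could conclude only that PIP-2 barely changes menadione-driven peroxide output, which is what we would expect even from an excellent blocker of Nox2 activation. To measure its effectiveness, we should use a stimulus that activates Nox2, such as angiotensin II, and define the Nox2-dependent part of the slope with Nox2-null lungs. The fraction of that part removed by PIP-2 is the number we want.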